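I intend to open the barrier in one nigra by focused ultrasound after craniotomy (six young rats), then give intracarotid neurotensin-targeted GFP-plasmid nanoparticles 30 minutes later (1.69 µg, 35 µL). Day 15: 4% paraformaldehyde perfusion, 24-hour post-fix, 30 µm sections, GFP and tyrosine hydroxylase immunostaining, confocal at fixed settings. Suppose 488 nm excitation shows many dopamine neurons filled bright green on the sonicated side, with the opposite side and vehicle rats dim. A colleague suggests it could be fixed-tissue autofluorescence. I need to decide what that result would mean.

I start with what autofluorescence would look like. Paraformaldehyde does produce green background under 488 nm excitation, but both hemispheres share the same perfusion and post-fix, and the vehicle brains are processed and imaged alike. Fixation would have to brighten one nigra severalfold, only in plasmid-treated animals, and I see no reason for that. Lipofuscin is sparse in young rats and forms granules that emit across several channels, so it is also a poor match for filled neurons. Bleed-through from the tyrosine hydroxylase label would appear in the opposite nigra too.

The stronger version of my colleague's objection is that ultrasound injury is one-sided and can leave fluorescent blood breakdown products and macrophages. Those would tend to form irregular, broadly emitting deposits around damaged vessels, however, and would hardly fill many intact dopamine neurons evenly. Provided the vehicle rats were also sonicated, their dim nigras address this directly. A look at an unused emission channel, and at whether the GFP antibody labelling depends on the primary antibody, would be easy confirmation.

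I would read this result as delivery and expression of the GFP plasmid in dopamine neurons of the sonicated nigra at day 15. The dim opposite side and vehicle sections already show how much the fixed tissue contributes, and it is too little to explain the bright cells. If the GFP secondary antibody is also excited at 488 nm, the brightness combines native and antibody fluorescence, but both report GFP protein.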